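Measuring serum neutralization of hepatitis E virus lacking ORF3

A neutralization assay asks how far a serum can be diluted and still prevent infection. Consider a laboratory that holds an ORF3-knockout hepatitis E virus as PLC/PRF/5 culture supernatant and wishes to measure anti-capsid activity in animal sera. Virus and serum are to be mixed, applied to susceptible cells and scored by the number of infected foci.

ORF3-knockout virus released by PLC/PRF/5 cells is still quasi-enveloped. Although ORF3 recruits capsids to the exosomal budding machinery, these cells shed the knockout at near wild-type RNA levels, inside a membrane that masks capsid epitopes. A strongly neutralizing serum consequently looks negative against untreated stock. This is established for a start-codon mutant of genotype 3c strain 47832c, and it is the default assumption for other knockouts in PLC/PRF/5 supernatant, although their yields can be much lower. The envelope status of knockout stocks from lysates or other cell lines should be regarded as unknown.

The remedy is the same as for wild type. The bile salt deoxycholate dissolves the membrane and leaves infectious capsids. The following settings provide a workable starting point.

1. Centrifuge the supernatant for 7 minutes at 3,220 × g to remove debris, and reserve an untreated portion.
2. Add 10% (w/v) aqueous sodium deoxycholate to a final concentration of 1%, and incubate at 37°C for 2 hours.
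3. Ultrafilter for 10 minutes at 3,320 × g in a polyethersulfone unit with a 50,000 molecular weight cutoff.
4. Determine the infectious titer of the retained virus and use it to define the dose. RNA copies are a poor guide, since each represents less infectivity than in wild type.
5. Combine that dose with fourfold serum dilutions and complete the usual assay.

An assay that fails is diagnosed by testing known positive and negative sera against equal infectious doses of treated and mock-treated stock. Failure to neutralize either calls for checking the serum, dose and stripping, while an absence of foci with negative serum calls for checking virus recovery and detergent toxicity. Equal neutralization of both means the detergent can be omitted. For PLC/PRF/5 supernatant, expect only the treated virus to be neutralized, with strong sera active at roughly a thousandfold dilution or more. Keep the deoxycholate step, and report titers against the stripped stock.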